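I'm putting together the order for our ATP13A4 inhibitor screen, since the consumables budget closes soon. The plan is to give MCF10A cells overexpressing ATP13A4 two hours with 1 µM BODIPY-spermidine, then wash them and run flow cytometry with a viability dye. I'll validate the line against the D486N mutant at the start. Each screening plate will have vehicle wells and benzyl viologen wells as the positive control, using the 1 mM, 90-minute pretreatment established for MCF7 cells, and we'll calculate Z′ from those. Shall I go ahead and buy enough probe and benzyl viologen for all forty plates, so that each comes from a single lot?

Single lots remove a source of drift across forty plates, but buying them assumes that both reagents work in this assay. The D486N comparison addresses the probe, because greater uptake with the wild-type protein would show a signal that depends on catalytic activity. It also accounts for surface binding and endogenous uptake, while the viability dye handles leaky cells.

That comparison says nothing about benzyl viologen, on which every Z′ value will depend. Its conditions come from MCF7 cells using their native polyamine transport system, whereas the screen uses a different cell background with an overexpressed transporter. Benzyl viologen is a general polyamine uptake blocker, and its effect in MCF7 need not reflect direct inhibition of ATP13A4. If it acts on another entry step or transporter, the added uptake in MCF10A could be largely insensitive to it. It is also a redox cycler, so tolerance of 1 mM may differ between the lines, and gating out dead cells would not rescue a control that left few healthy ones.

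The line could thus pass its genetic validation while the control wells sit too close to vehicle, making good plates fail. This is a plausible risk rather than a predicted failure, but one plate would settle it.

The full benzyl viologen order should wait for that plate. Use a small amount in the initial validation, testing wild-type and D486N cells with and without the exact pretreatment. Buy the single lot if it removes most of the ATP13A4-dependent signal, preserves viability and gives a Z′ of about 0.5 or better. If the budget closes first, order the probe in bulk with only a pilot quantity of benzyl viologen, and plan on D486N wells as the low-signal control.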